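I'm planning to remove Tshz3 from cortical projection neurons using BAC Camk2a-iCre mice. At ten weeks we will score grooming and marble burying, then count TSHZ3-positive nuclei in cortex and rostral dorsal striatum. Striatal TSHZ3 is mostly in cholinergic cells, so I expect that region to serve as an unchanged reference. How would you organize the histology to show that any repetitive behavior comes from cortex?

The cholinergic expression is what matters here, because your driver recombines in roughly 80% of striatal cholinergic interneurons. Expect most striatal TSHZ3 to disappear while the cells survive. The striatum therefore cannot be your unchanged reference, and this cross alone cannot establish a cortical origin.

Stain matched sections from knockouts and Cre-negative littermates for both TSHZ3 and choline acetyltransferase (ChAT). Record the density of each per square millimeter, along with their overlap. TSHZ3 counts alone would confuse missing protein with missing cells, whereas fewer positive nuclei alongside a normal ChAT density indicates deletion in living neurons.

Treat those interneurons as possible contributors to both behaviors. ChAT-Cre is one way to begin testing them, but it also reaches cholinergic neurons in the basal forebrain and elsewhere. If those express Tshz3, a striatal claim would need local deletion or local rescue.

Since your hypothesis concerns cortex, start by injecting a Cre virus into the cortex of floxed mice and testing whether that reproduces the behavior.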